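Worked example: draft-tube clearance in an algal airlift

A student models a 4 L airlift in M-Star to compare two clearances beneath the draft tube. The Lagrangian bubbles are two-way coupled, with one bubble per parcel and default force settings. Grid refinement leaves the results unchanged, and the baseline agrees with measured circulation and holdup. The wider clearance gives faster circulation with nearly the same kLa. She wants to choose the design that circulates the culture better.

Each parcel here holds a single bubble, so the liquid receives every bubble's full force. Circulation is artificially weakened when N bubbles share a parcel whose force scales as N^n with n below 1. At M-Star's default of 0.5, groups of 50 lose about half the velocity while kLa hardly moves. With N = 1, however, the multiplier is one for any exponent, and the setting needs no change.

The student can compare time-averaged velocities in the ordinary way and choose the wider clearance, which improves circulation while maintaining gas transfer.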